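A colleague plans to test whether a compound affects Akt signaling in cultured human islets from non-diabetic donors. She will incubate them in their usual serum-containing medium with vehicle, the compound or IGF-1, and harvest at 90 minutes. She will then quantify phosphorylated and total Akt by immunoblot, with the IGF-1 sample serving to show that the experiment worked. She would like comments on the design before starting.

Relying on IGF-1 is standard, but in this preparation it can leave Akt Thr308 and Ser473 essentially unchanged. She might then blame her blot, or dismiss her compound, without good grounds. Given together with MSDC-0160, an insulin sensitizer, IGF-1 raises phosphorylation at both sites. Laboratories disagree in their results, so she should establish which control works in her hands.

I recommend an overnight recovery at 37°C in CMRL-1066 with 10% serum and 5.6 mM glucose. She should then allot 150 islets to each condition, in 1 mL of serum-containing medium at 5 mM glucose. The most important change is to compare vehicle, IGF-1 alone, MSDC-0160 alone and the two combined over the 90 minutes. Doses need a pilot, judged on increases at both Akt sites rather than on reduced phospho-S6. The control should contain no lithium, which prevents the Ser473 rise in 24-hour cultures.

Samples should be sonicated in lysis buffer with phosphatase and protease inhibitors. Ratios of phosphorylated to total Akt should be compared within a donor, with the experiment repeated across several donors. She should confirm that the increase disappears after LY294002 pretreatment. A brief pulse of IGF-1 after serum starvation, with a separate vehicle control, is also worth a try.

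Her write-up should leave the cause open. Chronic mTOR/S6K1 feedback is possible, but so is a response hidden by background stimulation or late sampling. A rescue cannot settle this, because MSDC-0160 also activates AMPK and binds a mitochondrial target, and LY294002 shows only dependence on PI3K.

If both IGF-1 and the combination stay flat, she should check the ligand and blot in cells known to respond. If IGF-1 alone works reproducibly, she can retain it under those conditions. If only the combination works, she should make it her positive control.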